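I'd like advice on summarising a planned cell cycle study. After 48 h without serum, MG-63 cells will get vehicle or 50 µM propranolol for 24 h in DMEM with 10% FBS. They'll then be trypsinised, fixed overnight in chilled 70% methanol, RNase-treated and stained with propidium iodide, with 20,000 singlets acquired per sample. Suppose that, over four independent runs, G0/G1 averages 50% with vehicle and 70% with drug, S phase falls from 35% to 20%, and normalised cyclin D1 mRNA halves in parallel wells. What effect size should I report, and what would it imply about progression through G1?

If this study misled you despite clean controls, I would look first at which cells reached the cytometer. Propranolol is a cationic amphiphile that kills cells at high enough concentrations, and dying cells can float off before trypsinisation, leaving a tidy histogram of survivors. To turn 50% G0/G1 into 70% by death alone, though, it would have to remove nearly 60% of the S and G2/M cells, about 30% of the culture, while sparing G1 entirely. That is unlikely at 50 µM for 24 h in 10% serum, where binding lowers the free concentration and slowed growth is more plausible than extensive killing. Pooling the floating cells with each harvest and noting the sub-G1 fraction would cover this cheaply.

The other blind spot is timing. You are taking one snapshot after serum release, and DNA content cannot distinguish a cell that never left G1 from one that has divided and returned. Could the treated cells actually be ahead? Many would have to leave quiescence and finish mitosis within 24 h, which is a stretch for MG-63, and lower cyclin D1 points towards weaker mitogenic drive. Any vehicle cells that have already divided would make you underestimate the delay.

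I would report a 20 percentage point increase in G0/G1, from 50% to 70%, with a 95% confidence interval from the four paired run differences. Alongside it, give the 15 point fall in S phase, the implied fall in G2/M from 15% to 10%, and the 0.5-fold cyclin D1 mRNA level. Together these indicate that propranolol delays progression from G0/G1 into S after serum stimulation, consistent with reduced cyclin D1 expression. The effect is partial, since 30% of treated cells are still in S or G2/M. These fractions do not measure how much longer G1 lasts, separate G0 from G1, or establish that β-receptor blockade is responsible.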